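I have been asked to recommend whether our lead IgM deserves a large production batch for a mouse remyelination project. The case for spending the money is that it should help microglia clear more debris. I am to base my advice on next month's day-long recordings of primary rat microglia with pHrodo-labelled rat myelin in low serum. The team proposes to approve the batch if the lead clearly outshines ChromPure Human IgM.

These curves arise as swallowed myelin reaches acidic compartments and the dye brightens. Microglia produce that signal without any antibody, and this control IgM can remove part of it. Our lead could therefore outshine the control while adding nothing to clearance, and I would be recommending a batch on a false premise.

What I need most is a vehicle group, with cells and myelin, beside both IgMs on each plate. I will ask for matched buffers, equal IgM doses, available complement and at least three independent cultures.

From the background-subtracted areas under the curves, I will compute lead over vehicle, lead over control and control over vehicle for each culture. Confidence intervals will come from the log ratios, and all three ratios will go in my memo. The first gives the gain we would be paying for, while the second speaks to specificity.

I will back production only if both of those intervals sit above 1. Beating the control alone will not earn my recommendation.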